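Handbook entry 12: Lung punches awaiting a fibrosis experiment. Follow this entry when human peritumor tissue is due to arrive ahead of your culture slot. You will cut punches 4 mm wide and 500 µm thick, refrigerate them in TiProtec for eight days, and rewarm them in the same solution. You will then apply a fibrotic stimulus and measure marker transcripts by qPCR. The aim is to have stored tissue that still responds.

1. Choose the formulation by the length of the hold. TiProtec's iron chelators lower Alamar Blue metabolic activity in human lung punches stored cold for three to four weeks and rewarmed in that solution. Eight days is well within the two weeks for which complete TiProtec is the right choice.

2. Rest the punches overnight in culture medium, so that they recover from cutting before they are chilled.

3. Prepare complete TiProtec, including deferoxamine and LK 614, with 1% penicillin/streptomycin. Chelators protect many cell types from cold injury, and over a hold this short they keep gene expression closer to that of fresh lung.

4. Store the punches in 500 µL at 4 °C. Leave them undisturbed, because the solution does not need changing.

5. On day eight, give them 3 h at 37 °C in the same solution, which returns them to culture temperature before treatment.

6. Transfer them to culture medium. Slices still respond to fibrotic stimulation through 14 days of storage, so start the stimulated and unstimulated wells and run the qPCR as usual.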